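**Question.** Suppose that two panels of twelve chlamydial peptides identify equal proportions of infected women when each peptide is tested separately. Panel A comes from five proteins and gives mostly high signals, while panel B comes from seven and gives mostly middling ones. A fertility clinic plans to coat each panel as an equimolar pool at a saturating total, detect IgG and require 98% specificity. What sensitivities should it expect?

**Model answer.** Twelve components must now fit into a capacity that each previously had to itself. Under such sharing, performance in isolation is a poor guide, and marginal performers fail first. In cell-free protein synthesis, for example, laboratory-made transfer RNAs can lose their intended codons to natural ones, probably because chemical modifications make the natural molecules stronger competitors.

Here the contested resource is surface, although it is divided evenly and nothing needs to win it. Both panels should lose signal, but B has less margin above the cutoff, so treating them as equivalent would risk missing infected women.

Pooled peptides typically give less signal than a serum's best peptide alone, even when antigen outnumbers antibody. Only about one neighbour in twelve is identical, which probably hinders binding by both antibody arms. As an empirical guide, allow for about five percentage points of lost sensitivity with A, and possibly twenty or more with B.

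This may not hold everywhere, as laboratories disagree about small mixtures. The clinic should favour A, set each pool's cutoff from negatives, and compare pools with separate wells using the same sera, conjugate and substrate, then confirm its choice on independent sera.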